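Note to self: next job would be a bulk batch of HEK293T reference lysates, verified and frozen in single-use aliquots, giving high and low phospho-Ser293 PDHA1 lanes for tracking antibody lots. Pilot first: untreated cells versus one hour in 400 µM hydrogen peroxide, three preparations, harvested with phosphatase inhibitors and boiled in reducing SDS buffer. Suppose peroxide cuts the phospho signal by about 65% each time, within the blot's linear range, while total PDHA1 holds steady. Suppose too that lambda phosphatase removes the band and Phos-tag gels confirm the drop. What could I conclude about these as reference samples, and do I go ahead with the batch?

A reference pair for antibody lots needs a reproducible difference in the epitope, along with evidence that the band reports that epitope. A drop of about 65% in three preparations gives roughly a threefold contrast, and because both signals fall within the linear range, a lot with poorer sensitivity or phosphate discrimination has room to show it. The low lane does not need to be blank for that purpose.

Peroxide could lower the signal by killing cells or degrading the protein, but steady total PDHA1 rules out simple loss of material. It could also oxidize residues near Ser293 and weaken antibody binding without changing phosphorylation. Phos-tag, however, separates the forms by mobility, so its agreement supports a real fall in the phosphorylated fraction. Loss of the band with lambda phosphatase separately shows that recognition depends on phosphate. The direction is also plausible, since less kinase activity or more phosphatase activity under oxidative stress would produce it, and the lysates are equally useful whichever is responsible.

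PDHA1 has other phosphorylation sites, and these results would not prove that an antibody distinguishes Ser293 from all of them. That limits claims about site specificity, but tracking whether a new lot behaves like the current one does not require that proof. Drift after harvest is addressed by the inhibitors and boiling in SDS, while single-use aliquots avoid repeated thawing. The peroxide response could shift somewhat at larger scale because the effective dose depends on cell density, but the verification already planned will establish the batch's actual contrast, which need not be exactly 65%.

You could conclude that the treatment reliably yields high and low phospho-PDHA1 lysates with matched total protein, suitable for comparing lots of this antibody. Go ahead with the bulk batch as planned.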